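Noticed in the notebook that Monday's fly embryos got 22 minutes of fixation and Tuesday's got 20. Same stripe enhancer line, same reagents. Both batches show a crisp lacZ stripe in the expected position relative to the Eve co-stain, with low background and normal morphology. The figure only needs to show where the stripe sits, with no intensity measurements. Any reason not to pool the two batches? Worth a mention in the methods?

Go ahead and pool them. The difference between 20 and 22 minutes is well within the normal tolerance for embryo fixation and won't move a stripe. You're also scoring position against Eve in the same embryo, and both batches give the same clean result, so the two days provide a useful bit of replication.

In the methods, "embryos were fixed for 20 to 22 minutes" covers it, alongside your usual fixative details. The legend can give the total number of embryos and say that they came from two independently fixed batches. Keep the exact times and batch identities in your notebook.

For the figure, choose a representative embryo from either day. If you show several, match them by stage and orientation, since Eve stripes sharpen and shift slightly during nuclear cycle 14.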